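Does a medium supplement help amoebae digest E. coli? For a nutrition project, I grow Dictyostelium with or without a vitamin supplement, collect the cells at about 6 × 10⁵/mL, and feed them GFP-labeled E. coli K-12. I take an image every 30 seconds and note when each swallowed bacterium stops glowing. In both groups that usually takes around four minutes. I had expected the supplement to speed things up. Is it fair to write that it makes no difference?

Each of your times comes from counting frames between engulfment and the loss of GFP inside a phagosome. Four minutes is only eight frames, with about a frame of uncertainty at either end, and the phagosome needs some time to mature. Your untreated cells are already so quick that a real benefit could be invisible.

Before concluding anything, slow them down. With Klebsiella as food, growing Dictyostelium to 2–5 × 10⁶/mL can lengthen destruction about three- to sixfold. That is known from one strain pairing and has no established mechanism, so you must test it for E. coli.

Harvest untreated cells at 0.7, 2, 3.5 and 5 × 10⁶/mL. Settle on the lowest density at which half the bacteria still glow after 15–20 minutes and the amoebae move and feed normally. If one qualifies, repeat your comparison there on several independent days. Match the final counts, since a supplement that alters growth could change digestion through density alone.

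For each day, calculate 100 × untreated area / supplemented area under Kaplan–Meier curves over 0–75 minutes, censoring bacteria last seen glowing. Values reliably above 100, with similar uptake, support faster digestion in dense cultures.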